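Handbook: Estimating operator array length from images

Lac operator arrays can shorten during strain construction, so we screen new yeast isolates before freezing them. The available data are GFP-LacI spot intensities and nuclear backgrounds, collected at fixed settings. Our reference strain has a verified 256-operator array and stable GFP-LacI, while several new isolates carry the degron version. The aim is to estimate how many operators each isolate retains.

1. Do not convert degron spot intensities using the stable reference. Degradation removes bound LacI, acting as an extra off-rate, so an intact array can look many times shorter even at matched background.
2. Give every isolate the reference's stable fusion. Control background with a weak promoter, which leaves residence time unchanged.
3. Confirm that spots have stopped brightening with expression, because only then are sites likely to be full.
4. Estimate operator number as 256 × isolate plateau/reference plateau. Check proportionality with a second known array, since full occupancy is an assumption.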